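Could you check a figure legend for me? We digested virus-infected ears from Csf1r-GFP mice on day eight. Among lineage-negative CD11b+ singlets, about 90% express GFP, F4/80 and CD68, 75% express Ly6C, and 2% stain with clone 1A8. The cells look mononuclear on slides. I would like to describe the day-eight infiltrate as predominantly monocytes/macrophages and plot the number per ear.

Profiles like this arise when monocytes enter skin and mature, but also when late-accumulating Ly6G+ cells, probably of another origin, display the same three markers and nuclear shape. Those features and timing alone would therefore leave identity open. However, 1A8 detects Ly6G, and it labels only 2% of your gate, so that population cannot account for your infiltrate. Keep the legend. Multiply each ear's lineage-negative CD11b+ count by its marker-positive fraction, plot the values by mouse, and show your gates alongside.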